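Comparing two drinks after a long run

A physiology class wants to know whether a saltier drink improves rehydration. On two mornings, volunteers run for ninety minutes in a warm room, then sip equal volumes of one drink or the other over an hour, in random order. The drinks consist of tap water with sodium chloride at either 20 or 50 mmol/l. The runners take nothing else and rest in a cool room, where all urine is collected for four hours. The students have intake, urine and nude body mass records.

Urine gives a misleading comparison when one drink sends more water out through the bowel than the other. This can happen with concentrated milk drinks after hard exercise, because carbohydrate that escapes absorption holds water in the gut. These runners, however, drank only dilute salt water. It contains no carbohydrate and is readily absorbed, and water intake was matched. The usual calculation is therefore appropriate.

For each runner and drink, total the urine and calculate:

Retention = (intake − urine)/intake.

Someone who drinks 1,500 ml and passes 600 ml, for instance, has a retention of 0.60. Subtract each runner's value for the weaker drink from that for the saltier one. Report the mean of these paired differences with its confidence interval, and show the individual values alongside it.

Use the change in nude body mass as a check on the collections. It will indicate somewhat less retention, because water also leaves through the skin and lungs, but those losses should be similar on both mornings. The drink that yields consistently less urine can be read as the better retained.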